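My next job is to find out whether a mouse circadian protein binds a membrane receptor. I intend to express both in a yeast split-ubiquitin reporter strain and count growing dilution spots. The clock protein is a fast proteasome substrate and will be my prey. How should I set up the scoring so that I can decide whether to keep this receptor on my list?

I cannot drop the receptor on a blank plate alone. Yeast Tco89 and unstable Rts3 are missed on ordinary plates but detected with an MG-132 mixture, so my mouse prey needs the same check. I will retest a negative on SD agar with 75 µM MG-132, 0.5% DMSO and 0.003% SDS for three days at 30°C, including a negative control prey, plain plates and DMSO/SDS-only plates. Since the recipe may not transfer, I will immunoblot both fusions. If the prey does not accumulate, the negative is uninformative and the receptor stays listed.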